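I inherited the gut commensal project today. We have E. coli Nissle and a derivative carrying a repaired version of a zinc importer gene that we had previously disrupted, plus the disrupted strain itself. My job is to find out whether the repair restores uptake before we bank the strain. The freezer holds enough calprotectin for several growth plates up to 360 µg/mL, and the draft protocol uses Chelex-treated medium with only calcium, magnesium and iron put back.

What would limit the original strain in those wells? Calprotectin takes manganese as well as zinc. If manganese runs short, even a perfect zinc importer won't help, and all three strains might look alike. I couldn't tell a good repair from a failed one.

So my main plates get MnCl₂ at 25 µM final, with zinc left out. The arithmetic works, since 360/24 gives 15 µM of manganese sites, leaving about 10 µM spare.

I'll keep comparison rows with no supplement, with 25 µM zinc, and with the two metals together. Zinc rescue alone won't convince me, because that much zinc also fills the protein's manganese site. After looking at the raw traces, I'll express growth at roughly 11 hours relative to each strain's protein-free wells in matching medium. A successful repair should track the original in the manganese-only rows while the disrupted strain trails.

Other groups' experience is uneven, and E. coli may need little manganese. I'll first check that it tolerates the supplement and that the original and disrupted strains separate.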